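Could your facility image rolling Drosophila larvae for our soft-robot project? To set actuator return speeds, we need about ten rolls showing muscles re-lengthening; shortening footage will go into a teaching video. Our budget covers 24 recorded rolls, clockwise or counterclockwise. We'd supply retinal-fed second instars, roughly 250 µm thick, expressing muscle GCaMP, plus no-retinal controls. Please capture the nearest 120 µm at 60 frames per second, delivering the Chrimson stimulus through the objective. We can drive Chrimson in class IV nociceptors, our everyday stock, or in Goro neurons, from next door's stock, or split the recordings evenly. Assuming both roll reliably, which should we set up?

Imaging 120 µm into a 250 µm larva captures roughly the nearer half. A rolling larva holds a C-shaped bend while rotating about its long axis, so muscles shorten as they travel toward the inside of the curve and re-lengthen as they travel toward the outside. With the bend lying in the image plane, those two journeys occur in opposite halves of the depth. A recording can therefore show mostly shortening throughout a complete roll, with re-lengthening hidden on the far side. Which phase faces the objective depends on the rotation relative to the bend.

That makes the driver matter even if both roll reliably. Class IV nociceptors tile the body wall and carry information about where a threat lies. Light from the objective is likely to excite the nearer ones more strongly, and escape rolling is oriented by the stimulated side. Because stimulation and imaging share a direction, this risks presenting the same phase in nearly every recording, possibly the one useful only for teaching. Goro neurons lie downstream in the nerve cord, so activating them should supply much less of a directional cue.

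If Goro gives an even mix, 24 rolls would yield about twelve showing re-lengthening, making ten likely though not guaranteed. An even split would yield only about six if the nociceptor bias runs the wrong way. The remaining risk is that contact with the chamber couples bend and rotation whichever neurons are driven.

Set up the Goro stock for all 24 recordings, and score the first six for re-lengthening as they arrive. If they show almost exclusively shortening, image the rest from the opposite side relative to the supporting surface; otherwise, continue unchanged.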